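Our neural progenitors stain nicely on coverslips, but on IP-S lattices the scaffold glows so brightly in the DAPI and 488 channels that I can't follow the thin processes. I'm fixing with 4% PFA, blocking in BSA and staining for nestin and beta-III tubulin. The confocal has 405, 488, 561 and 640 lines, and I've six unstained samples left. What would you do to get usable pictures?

I'd move both markers to longer wavelengths and quench the scaffold with Sudan Black B. IP-S fluoresces much less in the far red, so use Alexa Fluor 647 for beta-III tubulin and 568 for nestin, swapping them if the nestin processes matter more.

1. Image one unstained lattice at 561 and 640 to check the background. You can still stain it afterwards.
2. Stain two samples with the new secondaries at about 1:500, keeping your fixation and block.
3. Treat one with filtered 0.1% Sudan Black B in 70% ethanol for 10 to 20 minutes, then rinse well in PBS. Avoid detergent, which strips the dye, and keep the lattice wet.
4. Compare them at identical settings, scanning sequentially with a 1 Airy unit pinhole. Sudan Black can add far-red background, so the untreated sample may win.
5. Use the better method on the remaining four.

DAPI is still worth including, as nuclei can often be recognised by shape. If processes remain faint, try a biotinylated secondary with fluorescent streptavidin, or spectral unmixing with bare scaffold as the reference.

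For future batches, photobleach the lattices under UV before seeding, or print in the much less fluorescent IP-Visio.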